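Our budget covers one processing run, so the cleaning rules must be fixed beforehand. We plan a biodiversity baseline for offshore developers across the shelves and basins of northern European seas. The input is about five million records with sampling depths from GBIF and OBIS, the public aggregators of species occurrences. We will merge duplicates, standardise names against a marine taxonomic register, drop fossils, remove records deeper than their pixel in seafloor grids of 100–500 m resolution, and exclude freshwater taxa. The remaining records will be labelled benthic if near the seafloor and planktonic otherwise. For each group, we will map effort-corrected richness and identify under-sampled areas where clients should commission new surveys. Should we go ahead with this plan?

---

Merging duplicates and standardising names should do little harm, since both mostly remove double counting. Dropping fossils and freshwater taxa also suits a marine baseline. We may lose some real residents of brackish Baltic waters, but that is a local matter of scope and should hardly affect the open shelves.

The depth rule needs more thought, because a record and its pixel measure different things. The record gives a depth at one spot, while the pixel gives an averaged or interpolated depth over 100–500 m. A grab sample comes from the actual seabed, which lies below that average about as often as above it. On a ten-degree slope, a point 250 m from the pixel centre differs by about 44 m, before any position error. Flat ground does not rescue us, since a correct sample at 40.5 m still fails against a 40 m pixel. With symmetric errors and no tolerance, we could discard roughly half the valid bottom records with independently measured depths, while midwater records nearly all pass. Tests of such filters disagree, though, and not all find losses this heavy.

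Could effort correction repair that? It could partly compensate for random thinning, but a station in a hollow fails on every visit, taking its particular species with it. The deleted records would also look like missing effort, so clients might pay to survey ground that is already well sampled.

Labelling by proximity will misplace some near-bottom plankton and swimming fish. That blurs the groups, but the records survive, and the labels remain usable as descriptions of where sampling happened.

We should change the depth rule before running. I am confident that it would selectively remove good benthic data, though less sure how much. We should retain and label as benthic any record below its pixel but within a tolerance covering local relief, position uncertainty and depth error, using that same tolerance to define near the seafloor. Records beyond it should be flagged and set aside, so that no gap rests on an irreversible deletion.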